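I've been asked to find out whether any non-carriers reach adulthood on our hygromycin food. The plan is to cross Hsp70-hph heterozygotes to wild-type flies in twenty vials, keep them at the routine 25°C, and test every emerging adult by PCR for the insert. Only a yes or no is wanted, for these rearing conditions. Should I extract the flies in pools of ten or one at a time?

This selection leans on an inducible promoter that nobody induces. Resting output can be too little to protect, and Hsp70-hph carriers can die unless heat shocked during development. That would spoil any estimate of carrier yield or transmission.

It may well happen here, but I am only asking whether a fly with no insert can survive. Such a fly has no hph to induce, and the promoter's weakness in its siblings gives it no resistance. Adding heat would also change the conditions I was asked to test.

So I'll rear them at 25°C as planned and extract singly, since one carrier in a pool would hide nine non-carriers. With a control amplicon to confirm each extraction, any adult lacking the insert answers yes.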